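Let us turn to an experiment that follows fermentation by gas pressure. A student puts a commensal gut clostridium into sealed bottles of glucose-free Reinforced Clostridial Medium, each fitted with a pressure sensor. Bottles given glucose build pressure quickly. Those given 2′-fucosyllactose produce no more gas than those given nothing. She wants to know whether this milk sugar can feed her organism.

Most people would repeat the bottles and then answer no. Yet the broth itself can hide this ability, even when glucose ferments well. She should run yeast-Casitone medium in parallel for 48 hours, with its own controls, and measure the remaining sugar against uninoculated broth. Sugar loss with extra fermentation in either medium establishes use. If both are negative, she should look for a GH95 fucosidase, which argues for further media mainly if it is predicted to be secreted or accompanied by a fucosyllactose transporter. The evidence is narrow, so retesting may confirm her negative.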